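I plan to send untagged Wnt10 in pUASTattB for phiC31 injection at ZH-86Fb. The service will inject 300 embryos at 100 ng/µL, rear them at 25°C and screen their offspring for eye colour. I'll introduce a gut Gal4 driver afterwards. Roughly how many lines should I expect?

Best answer: Your schedule assumes that an undriven gene does nothing. Things called off often keep some activity, and a sensitive system responds to it. Switched-off room lights can still disturb deuterium magnetic resonance scans, probably because their power supplies stay live.

Your vector's hsp70 promoter also ticks over, and development responds to very little Wnt, so you might get no lines.

Untagged Wnt10, Wg, Wnt2, Wnt4 and Wnt6 can all kill injected animals without Gal4, probably for this reason. Extra embryos, 40 ng/µL DNA and 18°C may not help. Request a backbone with gypsy insulators on both sides of the cassette now. Some labs do recover Wg in the standard vector, so check your construct beside a harmless control, and redesign if only yours loses larvae or pupae.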